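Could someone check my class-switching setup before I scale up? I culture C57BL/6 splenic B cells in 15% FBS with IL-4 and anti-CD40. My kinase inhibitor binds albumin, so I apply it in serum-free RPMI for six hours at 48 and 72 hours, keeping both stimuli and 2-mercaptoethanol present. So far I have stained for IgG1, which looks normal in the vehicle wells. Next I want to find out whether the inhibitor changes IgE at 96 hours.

**Best answer:** Add a glucocorticoid during both pulses. FBS supplies glucocorticoids that act directly on B cells to promote IgE switching, so your schedule can lower IgE even in vehicle wells. IgG1 barely responds to the gaps and cannot validate the medium.

Start with 100 ng/mL corticosterone, about 290 nM, which adds no protein to bind your inhibitor. Wash and return the cells to serum medium after each pulse.

That dose is effective but not optimized. Split each mouse's cells among continuous serum, unsupplemented pulses, and pulses with several steroid doses, matching washes and solvent. At harvest, remove receptor-bound IgE with 0.1% trypsin for one minute, quench with cold serum, fix, and stain intracellularly for both isotypes. From the IgE-positive percentages, calculate:

Recovery = (supplemented − unsupplemented) / (continuous serum − unsupplemented).

Choose a dose giving about one, since you can overshoot, and use it in both inhibitor and vehicle wells. Keep a steroid-free pair if mechanism matters, because your compound could block the steroid's contribution, as IκB kinase inhibition does.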